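On an exon array, a gene segment can look skipped simply because its gene became more active. Splicing is scored by subtracting the gene's change from the segment's, and one pairing of algorithms exaggerates the gene's change, probably by favouring bright probes.

In protein blots, the phosphorylated form of the enzyme AKT is often divided by total AKT. Long treatment with certain inhibitors can lower that total, for unknown reasons, and inflate the ratio. Both methods trust a reference that doesn't behave as assumed.

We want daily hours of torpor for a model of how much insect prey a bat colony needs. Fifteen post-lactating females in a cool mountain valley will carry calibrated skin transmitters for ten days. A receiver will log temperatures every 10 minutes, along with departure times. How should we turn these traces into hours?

Any individual cutoff needs a reference for normal temperature. If that reference follows the quantity being measured, the gap between them misstates the change.

- Skin temperature corresponds to the segment signal or phosphorylated AKT.
- The bat's supposed normal corresponds to the gene signal or total AKT.
- Missed torpor corresponds to false skipping or an inflated ratio.

A cold reference would undercount torpor and make the model overestimate food needs. Changing algorithms repairs the array, but here, as with AKT, the reference really falls, so we need a different one.

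Avoid both the mode and the pre-emergence reading, because bats in cool places can remain cold for days and depart without registering warm skin. Pool each bat's readings and subtract 3°C from the 80th percentile, so that 35°C gives 32°C. Count bouts of at least two consecutive readings below this. The rule lacks physiological validation, so inspect every trace to see that the percentile represents a warm bat. If it doesn't, enter those hours only as lower bounds.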